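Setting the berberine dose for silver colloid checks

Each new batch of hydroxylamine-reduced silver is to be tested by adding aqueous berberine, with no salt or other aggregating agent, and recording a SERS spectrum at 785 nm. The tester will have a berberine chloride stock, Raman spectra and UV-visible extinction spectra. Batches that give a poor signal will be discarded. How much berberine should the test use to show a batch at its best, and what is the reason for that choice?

1. Scan the concentration before adopting a test dose. Prepare final berberine concentrations of 0.1, 0.5, 1, 5, 10 and 100 µM. The signal peaks near 1 µM and settles on a low plateau from 10 to 100 µM, so a generous dose can make good colloid look poor.

2. Draw every mixture in the scan from one batch, using the same proportion of colloid. Differences between batches would otherwise be confused with the effect of dose.

3. Read each mixture at the same time after mixing. Signals fade over a day, and the loss differs between concentrations.

4. Integrate one resolved band, such as 1242–1308 cm⁻¹, and plot its area against concentration. A blank result at 0.1 µM is expected with the recipe below and does not condemn the batch.

5. Pick the dose from that plot. Calculating monolayer coverage can miss the maximum. The extinction band near 700 nm is not an established predictor either, as it is distinct at 10 µM and not at 100 µM although the SERS signals are similar.

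6. For 23 nm particles at about 1 mM silver, make the 1 µM mixture from one volume of 20 µM berberine chloride and nineteen volumes of colloid. Measure it immediately.

7. If a test is unexpectedly weak, dilute the berberine solution in closely spaced steps and add each to fresh colloid in the same proportion. One big dilution can jump over the maximum. If the signal rises or holds level, map the curve before discarding anything.

The loss of signal at high doses is known, but its cause is unsettled. Aggregation changes with dose, and the aggregates formed near 1 µM may enhance best. Alternatively, surplus berberine may pack onto the silver and alter the hotspots. The procedure depends on neither explanation. Test at the measured maximum, normally about 1 µM.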